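It would be easy to see a type I-F1 CRISPR system suppress M13 phage without its DNA-cutting enzyme and decide that the enzyme does nothing. In fact it degrades targets, but the complex that recognises the DNA can stop this phage just by binding, so plaque counts miss the difference.

You could misjudge IP6, which stabilises the HIV capsid, in much the same way. Non-replicating particles lightly permeabilized with melittin make DNA without added IP6, possibly because surviving membrane protects the core. Both assays keep reporting success after a real contributor has gone.

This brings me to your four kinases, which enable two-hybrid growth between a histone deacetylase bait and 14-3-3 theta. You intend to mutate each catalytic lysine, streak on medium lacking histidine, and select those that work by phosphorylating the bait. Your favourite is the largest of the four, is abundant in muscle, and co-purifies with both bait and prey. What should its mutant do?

You will also be withdrawing one contribution and scoring only success, which a backup can preserve. Catalysis matches the cutting enzyme or IP6. The backup, like target binding or membrane, needs no chemistry: your kinase can probably fasten bait to prey. Its mutant may therefore grow perfectly well, even if the active enzyme phosphorylates the deacetylase, and you would cross it off unfairly.

Growth with dead kinase is no proof against phosphorylation. Enter it as "activity not required in yeast; phosphorylation undetermined", and take all four kinases into mammalian cells, since even a requirement for activity in yeast may not carry over. Express the deacetylase with active kinase, dead kinase or empty vector at matched levels. Divide its phosphoprotein stain by its total protein signal after immunoprecipitation, and compare binding to immobilized 14-3-3 relative to input. Advance your favourite if its active form raises both above both controls, beyond the variation between replicates.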